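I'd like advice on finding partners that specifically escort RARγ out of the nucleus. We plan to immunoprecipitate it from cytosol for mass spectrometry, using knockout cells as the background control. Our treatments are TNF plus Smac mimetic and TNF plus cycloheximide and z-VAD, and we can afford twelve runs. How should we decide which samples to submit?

Proteins sticking to the beads are the familiar nuisance, but your knockout control will identify those.

The harder issue is that you need regulated transport to be occurring in cells that you are killing. Under death stimuli, a nuclear protein may reach the cytosol selectively or along with others, and its abundance there won't tell you which. Choosing by RARγ yield, or keeping only partners common to both treatments, could waste runs and discard the very escort you want.

Selectivity has to be established for each treatment. With TNF plus Smac mimetic, RARγ leaves while the closely related RARα remains behind. With your other cocktail both leave, and nobody knows why.

Before booking the instrument, image both receptors under both treatments in your cells, with matched labeling and several times before rupture, including two hours. Compare their cytoplasmic fractions with untreated replicates, then blot your cytosol preparations for both. Spend the runs on the condition where only RARγ has moved, together with its controls.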